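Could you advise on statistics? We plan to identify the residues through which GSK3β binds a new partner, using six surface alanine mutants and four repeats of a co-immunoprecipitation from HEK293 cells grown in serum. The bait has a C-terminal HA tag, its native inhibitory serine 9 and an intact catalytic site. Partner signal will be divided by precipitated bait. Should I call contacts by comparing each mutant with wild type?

Most people would first ask about uneven expression, but dividing by precipitated bait largely takes care of that. My concern is that you are assigning each alteration a single consequence. Because one piece of a molecule can serve several ends, a defect may come from something you never meant to touch. The gene regulator YAP is a good warning: a mutation used to detach it from its partner TEAD also loosens its association with another partner, SRF, so TEAD gets credit for responses that don't need it.

Your mutations could alter both the binding surface and the kinase's regulatory state. If that state affects binding, a highly significant loss could give you a false contact.

An alanine can abolish binding by raising phosphorylation at a remote inhibitory site, as S399A does at S886 in the exchange factor GEF-H1. I don't know that GSK3β behaves this way, so check before fixing the analysis. Make all six mutants with and without S9A, which gives fourteen constructs including wild type and S9A alone. Measure phospho-S9 per unit of bait, with S9A as the antibody's negative control. Then run two sets of comparisons, singles against wild type and doubles against S9A. Keep as possible contacts those that lose binding in both, and check that they fold.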